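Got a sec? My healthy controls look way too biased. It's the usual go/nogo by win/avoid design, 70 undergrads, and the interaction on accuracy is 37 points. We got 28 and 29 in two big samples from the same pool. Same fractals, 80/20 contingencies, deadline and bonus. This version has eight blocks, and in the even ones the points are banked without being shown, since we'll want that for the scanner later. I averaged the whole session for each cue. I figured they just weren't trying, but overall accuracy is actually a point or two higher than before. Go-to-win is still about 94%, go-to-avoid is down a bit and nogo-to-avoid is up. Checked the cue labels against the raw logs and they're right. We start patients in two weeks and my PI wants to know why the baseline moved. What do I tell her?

Tell her the likeliest reason is that half the session now has no visible feedback, which can raise measured bias even as overall accuracy improves. Your 37 averages two conditions and isn't directly comparable with 28 and 29. If the feedback blocks are still around 28, the hidden ones would be around 46. Poor effort is unlikely given the accuracy.

Your pattern fits: without feedback, pressing tends to fall mainly for loss cues, which hurts go-to-avoid and helps nogo-to-avoid. People may feel less in control and fall back on withholding under threat, or just become more cautious while go-to-win stays near ceiling. The mechanism is uncertain, but you can test today whether the hidden blocks are responsible.

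Split all four accuracies by block, and compare odd with even blocks within each person. Since hidden blocks always come later and bias can grow with practice, also compare blocks 2, 4 and 6 with the average of their neighbours. Use trial-level logistic regression to check whether the increase depends on the percentage scale. Block 1 is your cleanest comparison with the old samples, using the same number of trials per cue.

I'd expect a sawtooth, with normal bias in feedback blocks and more in hidden ones. If block 1 is normal and everything afterwards is high, suspect carryover, or session length if that changed too. If block 1 is already high, look at the new instructions, especially whether people understand that banked losses still count. A cohort difference or sampling noise is the fallback, so bootstrap the gap between samples. If it stays ambiguous, run both versions next week in 20 to 30 people, counterbalanced with fresh fractals, though that will only reveal a large effect.

If the hidden blocks explain it, keep them if the scanner study needs them, prespecify feedback as a factor, and compare patients with matched controls on this same version. Patients may react differently to missing feedback, which a session average would disguise as a difference in Pavlovian bias. If matching the old baseline matters more, show feedback throughout learning and move the hidden blocks to the end, scored separately, before the first patient starts.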